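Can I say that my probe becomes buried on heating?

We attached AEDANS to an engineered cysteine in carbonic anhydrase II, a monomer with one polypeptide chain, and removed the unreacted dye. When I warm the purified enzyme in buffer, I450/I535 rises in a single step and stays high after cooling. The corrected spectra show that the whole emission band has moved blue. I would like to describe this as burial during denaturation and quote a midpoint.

Best answer: Such shifts arise when the surroundings of AEDANS become less polar or less able to relax around the excited dye. In a noncovalent complex, that can happen simply because the labelled subunit leaves, so you would need its free spectrum before claiming burial. Your enzyme is a single chain with no partner to leave, and the ordinary reading holds.

Normalize the ratio and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], where d is the width. Quote T0.5 with your heating rate as the apparent midpoint for probable burial in unfolded or aggregated protein.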